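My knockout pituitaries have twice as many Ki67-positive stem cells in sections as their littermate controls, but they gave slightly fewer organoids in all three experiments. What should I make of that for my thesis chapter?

I'd report that the knockout has more cycling stem cells in vivo without a corresponding increase in organoid formation. Those findings are compatible, because Ki67 shows which cells were in cycle at fixation, whereas an organoid requires a cell to survive dissociation and keep dividing. A slight fall in three experiments is weak evidence of a defect, so show the paired results and effect size.

My first guess is that the extra proliferation depends on the gland's environment, such as altered hormonal feedback or local signals. Medium rich in growth factors activates both genotypes and can erase that difference. Next, the dividing cells may be committing to differentiation or losing self-renewal. Finally, the assay may be receiving fewer viable stem cells from the knockout, because they are a smaller fraction of the gland or tolerate digestion poorly.

Start with the sections you already have. Count SOX2-positive cells as a fraction of all anterior lobe cells, and Ki67-positive cells as a fraction of those, blinded and per animal. If the stem cell fraction is lower, that alone could explain the organoid result. Then stain for PIT1, TPIT and SF1 alongside SOX2, where more overlap would favour commitment, and for cleaved caspase-3 to see whether death offsets division.

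If you have time for one more culture experiment, record viability and the SOX2 fraction after dissociation, then reseed equal live cell numbers over three passages. A widening deficit supports reduced self-renewal, while similar performance favours an environmental explanation or a difference in the starting cells. Measure diameters in your existing images too, since fewer organoids of normal size suggests a problem with initiation rather than growth.

If the bench work is finished, you could write: "Loss of the gene increased the number of Ki67-positive stem cells in situ but did not increase organoid formation, which was slightly lower in each of three experiments." Keep exhaustion as a possibility for the discussion.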